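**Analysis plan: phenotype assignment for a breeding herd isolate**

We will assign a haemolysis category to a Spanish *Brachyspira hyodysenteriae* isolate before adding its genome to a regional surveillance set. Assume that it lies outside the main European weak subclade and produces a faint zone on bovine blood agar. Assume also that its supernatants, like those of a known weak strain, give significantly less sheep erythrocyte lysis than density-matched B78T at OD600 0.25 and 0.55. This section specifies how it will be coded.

A weak classification is premature when it rests only on agar and a harvest at OD600 0.25, because an isolate of this species can be low in both and then reach the strong reference, B78T, at 0.55. That concern would ordinarily make an isolate outside the weak subclade a priority for retesting.

The results assumed here already include the denser harvest, with a matched reference and a weak comparator, and the isolate remains significantly below B78T. It has had the opportunity to catch up and has not done so. Its position on the tree does not override the measured phenotype. A dilution series is also unnecessary, since its purpose is to examine an apparent match with the reference.

We will tabulate absorbance at 450 nm for each density, together with the fresh broth and 2% Triton-X controls, and present the two comparisons with B78T separately. The record will state the broth, erythrocyte species and harvest densities. The isolate will be coded as weak under those conditions and added to the surveillance set without further assays.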